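Sizing PCR products is meant to reveal whether the plant messenger RNA bZIP60 has been spliced. Yet wholly unspliced template gives a small peak at the spliced position, probably because hairpins disturb copying. The assay thus reports splicing that never occurred.

Chromosome orientation FISH distinguishes sister chromatids by digesting a marked DNA strand and probing the survivor. Strongly acidic fixation of fly testes gives signal without any marking, probably by breaking DNA. In both methods, the procedure makes something that mimics the desired signal.

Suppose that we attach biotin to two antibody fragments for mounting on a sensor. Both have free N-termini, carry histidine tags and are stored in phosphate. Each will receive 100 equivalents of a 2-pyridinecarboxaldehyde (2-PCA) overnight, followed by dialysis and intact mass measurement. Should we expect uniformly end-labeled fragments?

Labeling, like copying or fixation, may create a mimic: a misplaced biotin would count toward end labeling. Some 2-PCA adducts persist away from both the terminus and lysine, so one label doesn't prove its location. For these fragments that is only a suspicion, but selectivity and stability vary with each protein–reagent pair. With no simple blank to subtract, screen before committing.

1. Test each fragment with several reagents, including different 2-PCAs and a triazolecarbaldehyde, all bearing biotin.
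2. Record masses before and after 24 hours of dialysis at 4 °C.
3. Where multiple labels persist, map the singly labeled material by digestion and tandem mass spectrometry, or switch reagent.
4. Follow retention under dialysis for up to a week, and choose for each fragment by the correctly placed single label remaining when needed.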